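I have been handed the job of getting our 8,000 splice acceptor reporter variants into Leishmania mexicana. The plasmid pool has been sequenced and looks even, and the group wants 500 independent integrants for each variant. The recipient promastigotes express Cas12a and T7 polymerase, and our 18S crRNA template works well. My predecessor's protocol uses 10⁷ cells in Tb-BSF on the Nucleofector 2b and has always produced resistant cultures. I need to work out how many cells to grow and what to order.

Most people would simply repeat the existing protocol. But I need four million transfectants, and at about 5,000 per cuvette, that means 800 pulses. Keeping the Cas12a cut and switching to the Lonza Basic Parasite Nucleofector kit should raise efficiency roughly 20-fold, to about 1%. At 10⁸ cells each, four kit cuvettes should then suffice, so I will order eight. Each gets 100 µL of kit reagent, 10 µg each of linearized donor and crRNA template in 20 µL, and one X-001 pulse. Since that rate comes from one laboratory, I will first check one cuvette by limiting dilution.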